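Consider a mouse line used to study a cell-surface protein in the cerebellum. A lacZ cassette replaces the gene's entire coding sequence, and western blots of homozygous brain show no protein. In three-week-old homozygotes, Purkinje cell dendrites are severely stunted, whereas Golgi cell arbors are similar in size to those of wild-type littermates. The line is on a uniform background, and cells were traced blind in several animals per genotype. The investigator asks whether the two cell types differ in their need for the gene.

Data like these arise when heterozygotes are intercrossed and labeled neurons are traced in their offspring, giving several arbor measurements per mouse. One cell type can appear unaffected either because it does not need the gene for that trait or because the allele still provides some function.

The second explanation matters for gene traps, whose cassette typically sits in an intron with the coding exons intact. Splicing around it can yield enough protein to spare the less sensitive cells. Here, however, the whole coding sequence has been replaced. No splicing event can restore the protein, and the blot agrees. The line is already a verified germline deletion, so another allele is unnecessary.

Proceed with the ordinary analysis. Average arbor size within each animal for each cell type, estimate the genotype effects with confidence intervals, and test the genotype-by-cell-type interaction, accounting for measurements from the same mouse. If the Golgi cell interval excludes a meaningful reduction, conclude that the gene is required for normal Purkinje arbor size and dispensable for Golgi arbor size at this age.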